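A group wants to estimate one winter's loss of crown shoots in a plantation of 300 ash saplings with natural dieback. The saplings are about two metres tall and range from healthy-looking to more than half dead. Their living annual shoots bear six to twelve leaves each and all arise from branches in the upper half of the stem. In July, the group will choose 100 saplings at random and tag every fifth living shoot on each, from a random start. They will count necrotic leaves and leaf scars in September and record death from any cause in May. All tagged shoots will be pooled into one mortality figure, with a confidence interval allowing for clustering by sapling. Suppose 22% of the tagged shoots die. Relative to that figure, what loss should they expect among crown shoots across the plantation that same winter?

Saplings that are more than half dead will probably have fewer living shoots than healthy ones, and may lose a greater share of them. If every sapling supplied the same number of tags, pooling would give the sick trees too much weight. Tagging every fifth shoot avoids this, since a tree with a hundred living shoots supplies about twenty tags and one with twenty supplies about four. With a third of the saplings chosen at random, every living shoot in the plantation has the same one-in-fifteen chance of selection.

Are those shoots really crown shoots? Diseased ash often sprouts from the base, and such growth could die at a different rate and distort a pooled figure. Here, however, all living annual shoots arise from branches in the upper half of the stem, so there is no basal population to mix in. The random start also prevents observers from favouring shoots that look especially vigorous or doomed.

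The study could mislead if observing the shoots changed their fate. The dieback fungus commonly enters through leaves, so removing them might protect tagged shoots, but the September visit involves only counting. Ordinary tagging should have little effect. Recording death from any cause suits a question about total loss, although it cannot assign every death to the fungus. Likewise, the winter's loss is understood as that between July and May, including any shoots that die before leaf fall.

Shoots on one sapling share its susceptibility and can be killed together by a single girdling lesion. This reduces precision without pushing the estimate in a particular direction, and the planned interval already allows for it. Variation between years is irrelevant because the inference concerns the same winter in the same plantation.

The group should therefore expect about 22% of the plantation's crown shoots living in July to be dead by May. There is no evident reason to adjust that figure up or down, and the clustered interval fairly expresses its uncertainty.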